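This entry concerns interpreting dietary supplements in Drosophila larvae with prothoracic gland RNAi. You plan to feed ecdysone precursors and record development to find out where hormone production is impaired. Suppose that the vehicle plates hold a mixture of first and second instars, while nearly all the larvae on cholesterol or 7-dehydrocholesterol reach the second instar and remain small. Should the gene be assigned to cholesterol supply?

That result does not locate the defect. Larvae whose pathway is broadly weakened respond in just this way, probably because the activity left after RNAi turns added substrate into enough hormone for one molt. Ecdysone takes such larvae efficiently to the third instar, so move your endpoint there.

Run vehicle, each precursor and ecdysone side by side on replicate plates at 25°C. Include a cholesterol-trafficking knockdown, such as npc1a, to show that your cholesterol food works. Record size and furthest stage on day 5, then continue watching the cholesterol groups. If ecdysone or the trafficking control fails to give rescue, fix that first.

Compare third-instar fractions in light of the spread among replicates. You can try (precursor − vehicle)/(ecdysone − vehicle) as an initial summary. A value near one means the precursor performs like the hormone, but there is no validated threshold.

Enter the extra small second instars as partial compensation, and reserve a suspected supply defect for lines that cholesterol returns to normal development.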